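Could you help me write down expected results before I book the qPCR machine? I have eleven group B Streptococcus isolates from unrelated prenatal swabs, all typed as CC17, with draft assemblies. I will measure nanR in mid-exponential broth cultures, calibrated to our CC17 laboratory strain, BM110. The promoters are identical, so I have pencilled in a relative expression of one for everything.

Expect about ten of your eleven isolates to exceed BM110. Roughly 91% of CC17 isolates carry SagCOH1II, a restriction-modification system that destroys incoming DNA and raises nanR transcription by methylating a site just upstream. BM110 lacks it, so it transforms easily and expresses nanR like a mutant with the system deleted. Matching promoter sequences cannot reveal this difference.

1. Search all assemblies for intact SagCOH1II genes. Predict high nanR in carriers and BM110-like levels in the rest.
2. Confirm activity by digesting genomic DNA with an enzyme blocked by this methylation. Carrier DNA should survive, while BM110 DNA should be cut.
3. Run cDNA dilution series from one carrier and BM110 before fixing template amounts. An F-fold increase lowers Cq by log2(F) cycles at full efficiency.
4. Put both controls on every plate, and compare normalized expression by carriage, with isolates as replicates.

Evidence from natural CC17 noncarriers is thin, so check that any you find really sit near BM110. If they do not, look for another cause.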